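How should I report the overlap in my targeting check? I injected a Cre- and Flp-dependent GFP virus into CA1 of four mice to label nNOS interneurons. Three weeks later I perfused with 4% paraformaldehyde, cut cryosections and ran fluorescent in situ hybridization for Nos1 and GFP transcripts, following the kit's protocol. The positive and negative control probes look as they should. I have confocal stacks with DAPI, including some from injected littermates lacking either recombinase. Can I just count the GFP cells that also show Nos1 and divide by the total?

Yes, the ordinary count is right for your experiment.

The time to hesitate is when nNOS protein is detected with an antibody. Routine 4% paraformaldehyde can hide that protein, probably by masking its epitopes, and correctly targeted neurons then score as negative. People doing that stain should fix briefly in 1% instead. You detected the transcript, however. Your probes pair with RNA and need no protein epitope, 4% is a standard fixative for this assay, and your control probes indicate that the RNA is accessible. Keep your sections and proceed as follows.

1. Set the CA1 boundaries and the sampling scheme before looking at the Nos1 channel, and apply them to every mouse.
2. Use the negative control probe to decide how many puncta a cell needs to count as positive. Hold that threshold constant across sections processed and imaged together.
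3. Outline each GFP-positive soma with the Nos1 channel hidden, using DAPI to separate neighbors.
4. Turn Nos1 on and score each outline in individual optical planes. A projection can lend a cell puncta that belong to the one above it.
5. For each mouse, calculate 100 × somata positive for both transcripts / all GFP-positive somata.
6. Examine the littermates at the same settings. GFP in an animal missing a recombinase would indicate expression that escapes the intended control.
7. Report the four percentages with their mean and spread, along with the cell counts, the threshold and the tissue preparation. The mouse is your unit of replication.

In the figure legend, call the result the percentage of labeled cells containing Nos1 mRNA, since that is what you measured. It answers your targeting question, and you have no reason to prepare another cohort with a different fixative.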